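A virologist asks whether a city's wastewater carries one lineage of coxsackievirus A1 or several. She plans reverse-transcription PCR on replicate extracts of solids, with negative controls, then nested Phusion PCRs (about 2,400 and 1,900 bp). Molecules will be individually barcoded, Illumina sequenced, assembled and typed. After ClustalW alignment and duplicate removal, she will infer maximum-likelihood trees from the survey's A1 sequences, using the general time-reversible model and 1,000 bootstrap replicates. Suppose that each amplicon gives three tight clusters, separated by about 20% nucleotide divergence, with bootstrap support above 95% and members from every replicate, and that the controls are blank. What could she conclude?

The trees contain only her own sequences, so it is worth asking whether the clusters would survive adding outside references. References would help root the trees and name the groups, but they cannot change the distances between her sequences. A divergence of 20% means roughly 400 to 500 differences per amplicon, far beyond what reverse transcription, Phusion or barcoded sequencing could introduce. Tight groups separated by that much will stay distinct whatever else is added, and typing has already identified them as A1.

The other observations agree. Bootstrap support above 95% shows that the grouping is consistent across alignment sites, and both amplicons give the same count. Recovery from every replicate argues against a chance event in one reaction, while the blank controls argue against laboratory contamination.

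She can conclude that the wastewater carries several coxsackievirus A1 lineages, with at least three clearly distinct ones present during the sampling period.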